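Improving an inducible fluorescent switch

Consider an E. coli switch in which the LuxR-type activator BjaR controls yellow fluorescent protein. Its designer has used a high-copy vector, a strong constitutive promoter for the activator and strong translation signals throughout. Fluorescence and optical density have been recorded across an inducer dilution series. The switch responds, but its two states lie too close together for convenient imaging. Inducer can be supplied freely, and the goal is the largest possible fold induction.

Generous activator expression seems a safe way to ensure full induction. In this arrangement, however, BjaR may far exceed what the promoter needs. The excess drives ligand-independent transcription and can also lower induced output, possibly by drawing resources away from reporter synthesis. Reducing its translation a hundredfold or more can improve both states, turning a severalfold response into one of around a hundredfold.

Confirm first that deleting the activator removes the background. Then fit it with a very weak ribosome-binding site, such as BBa_B0033, and build a still weaker version alongside. Hold reporter translation constant. Obtain full dose responses for these and the original, and choose the best induced-to-uninduced ratio at the intended dose, provided the baseline is distinguishable from autofluorescence.

Sensitivity is the first thing sacrificed. The half-maximal concentration, EC50, climbs as activator becomes scarce, so keep the dose at least ten to twenty times that value.

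These expectations rest on limited evidence and need checking in each circuit. Weak promoters, low copy numbers or unstable activators may leave no surplus to remove, and scarce repressors usually leak more.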